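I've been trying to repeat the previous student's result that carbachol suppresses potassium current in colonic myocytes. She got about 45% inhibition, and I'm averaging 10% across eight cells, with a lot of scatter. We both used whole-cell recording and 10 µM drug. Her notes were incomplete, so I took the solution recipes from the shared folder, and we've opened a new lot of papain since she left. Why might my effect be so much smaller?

My first suspect is the pipette solution, particularly its calcium buffering and nucleotides. The shared recipe may not be what she used, and muscarinic signaling is easily lost during whole-cell dialysis. I'd consider these causes in order.

- The internal solution may not support the response. Without GTP, G protein signaling fades, while 10 mM EGTA or BAPTA can blunt calcium-dependent steps and remove much of the BK current. Try 0.1 mM EGTA, 3 to 5 mM MgATP and 0.3 mM GTP, with nucleotides added fresh and kept on ice. Apply drug at a fixed time, about five minutes after break-in, since variable dialysis adds scatter.
- The new papain may be overdigesting the cells and damaging receptors. Match the lots by activity units instead of weight, and try cutting digestion time by a quarter to a third.
- You may be measuring a different mix of currents. Holding potential, test voltage and peak versus sustained measurement change the balance of Kv and BK, and carbachol can briefly activate BK through calcium release. Her raw files should contain the voltage protocol, so match it and analyze both datasets identically.
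- She may have recorded warm. If so, match her temperature, since signaling can be weaker at room temperature.

The quickest way to separate these is to apply freshly made 10 µM carbachol to unpatched cells. If they barely shorten but do respond to 60 mM potassium, work on the digestion. If they contract briskly, try perforated patch with about 200 µg/mL amphotericin B. Recovering the inhibition there points strongly to dialysis or your internal solution.

If the effect stays small, repeat with 1 µM paxilline to see whether BK activation is masking Kv inhibition, and run vehicle time controls. Check her traces for recovery on washout too, since rundown could have inflated the 45%. A short message asking for her actual internal recipe, and whether she excluded nonresponders, could save you weeks.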